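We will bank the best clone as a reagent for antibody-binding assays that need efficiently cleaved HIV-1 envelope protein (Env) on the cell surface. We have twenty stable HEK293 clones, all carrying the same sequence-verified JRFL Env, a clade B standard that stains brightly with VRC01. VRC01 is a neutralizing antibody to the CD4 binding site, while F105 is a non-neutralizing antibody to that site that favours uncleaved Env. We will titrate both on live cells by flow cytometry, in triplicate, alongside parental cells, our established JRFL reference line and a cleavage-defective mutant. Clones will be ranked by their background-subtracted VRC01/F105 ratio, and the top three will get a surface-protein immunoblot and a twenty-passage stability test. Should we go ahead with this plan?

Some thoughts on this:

Weak F105 binding could mean efficient cleavage, but it could also mean that the antibody's epitope is missing or that the reagent has failed. Epitope differences would be a serious concern in a comparison of viral strains. These clones all carry the same verified JRFL sequence, and the cleavage-defective mutant shows whether F105 detects uncleaved Env in the assay. Cleaved JRFL is well recognised by VRC01 and poorly by F105, so the contrast suits this protein.

Low expression could likewise give little F105 signal, and a denominator close to background can inflate a ratio. However, low expression also reduces VRC01 staining, and triplicate titrations beside parental cells and the reference line will make a dim clone or an unstable ratio apparent. Bright clones with F105 near background might swap places by chance, but all would be good candidates, and three are carried forward. Titration also shows whether a difference merely reflects a subsaturating antibody concentration.

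Shedding of gp120 could hide good cleavage, because only cleaved Env can lose that subunit. The remaining gp41 binds neither antibody, so shedding would lower the VRC01 signal relative to any uncleaved Env. That would tend to demote a clone with less usable antigen, which is appropriate for a binding reagent. Intracellular precursor should contribute little, since antibodies do not enter intact live cells.

Finally, the ratio reports conformation and is only an indirect measure of cleavage, so clonal differences in glycosylation might shift it. The surface-protein immunoblot addresses this by distinguishing gp120 from uncleaved gp160 without relying on F105 recognition. The twenty-passage test then covers loss of the desired properties during expansion, before any clone is committed to the bank.

Yes, go ahead as planned. The shared sequence makes the ratio a fair way to compare these clones, and the existing controls and follow-up tests cover the plausible ways it could mislead. It is very likely to identify a suitable clone if the panel contains one.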